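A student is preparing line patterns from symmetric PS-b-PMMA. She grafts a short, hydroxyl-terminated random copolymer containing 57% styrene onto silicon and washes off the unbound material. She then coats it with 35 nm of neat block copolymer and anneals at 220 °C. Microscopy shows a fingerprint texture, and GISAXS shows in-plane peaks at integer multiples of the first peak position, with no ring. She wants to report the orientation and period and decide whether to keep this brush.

A hasty answer could mistake the short brush polymer for a blended additive and reject a perfectly suitable surface.

**1. When do the customary brush compositions become unreliable?**

They can mislead when the film contains a large fraction of free homopolymer near 1 kg/mol. Such chains are believed to migrate to the substrate and alter the orientation favored there. On roughly 70% styrene, heavily blended films tend toward horizontal cylinders and mostly vertical lamellae, contrary to expectations for neat material.

**2. Does that concern apply to her sample?**

It does not. Her block copolymer is neat, and the short chains left after washing are anchored to the silicon. Her 57% brush lies within the ordinary 55–60% window for vertical lamellae, so she can use that guidance as it stands.

**3. What should she report and do next?**

She should report vertical lamellae with period 2π/q*, taking q* from the first in-plane peak. The integer peak series, absent ring and fingerprint texture support that reading. She can keep the brush and continue with patterning.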